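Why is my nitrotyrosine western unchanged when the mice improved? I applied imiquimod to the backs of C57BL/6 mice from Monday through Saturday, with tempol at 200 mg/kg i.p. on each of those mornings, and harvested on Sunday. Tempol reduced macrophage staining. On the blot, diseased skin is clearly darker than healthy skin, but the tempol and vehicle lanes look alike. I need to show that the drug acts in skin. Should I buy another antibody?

Harvesting the day after the last dose is customary, but it treats 3-nitrotyrosine as a running total of damage, which fails here. Tempol lowers the signal within 30 minutes, and by 24 hours it has rebounded to diseased levels, even in mice that benefit. Your Sunday samples cannot show that the drug failed.

Keep the antibody. Next time, inject tempol or vehicle on Sunday too, staggering the mice so that each is euthanized 30 minutes afterward, and snap-freeze the skin immediately. The duration of suppression is unknown, so add intermediate harvests if you need it.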